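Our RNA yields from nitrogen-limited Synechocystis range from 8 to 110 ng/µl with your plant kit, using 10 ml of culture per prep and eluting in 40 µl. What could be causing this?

Uneven lysis is the likeliest cause, because Synechocystis has a tough envelope that plant lysis buffer alone opens poorly. In order, I would check these:

1. Cells may be breaking inconsistently. Beat them in lysis buffer with 0.1 mm glass or zirconia beads for four 30 second bursts, cooling on ice between them.
2. The input may differ. Starved cells contain much less RNA, so match the duration of limitation and harvest equal biomass, starting around 5 OD730 units (10 ml at OD 0.5). Check that loose pellets aren't being poured away.
3. Polysaccharide may be clogging the column. Suspect this if lysates are viscous or A260/230 is low. Clear them for five minutes at full speed and load less.
4. Elution may be incomplete. Dry spin, leave the water on the membrane for two minutes, then pass the eluate through again.

To separate these quickly, split one culture into six equal pellets and process three as usual and three with thorough beating. Higher, tighter yields point to lysis, while agreement across all six points to differences between cultures. Measure with a fluorescent RNA assay, as absorbance is unreliable near 8 ng/µl.

If yields remain low, lyse in hot acid phenol or TRIzol in a fume hood, then clean up the aqueous phase on the column.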